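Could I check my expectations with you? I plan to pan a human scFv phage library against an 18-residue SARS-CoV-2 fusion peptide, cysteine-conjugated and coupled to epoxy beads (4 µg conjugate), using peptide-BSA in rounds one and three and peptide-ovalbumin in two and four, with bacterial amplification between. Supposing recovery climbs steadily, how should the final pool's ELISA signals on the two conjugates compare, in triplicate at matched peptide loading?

Let's imagine we finish with strong ELISA signals but no true peptide binders, and trace back how that happened. BSA offers far more surface than an 18-residue peptide, so round one will probably recover carrier binders. But round two gives them nothing to hold, and round four removes them again. BSA and ovalbumin are unrelated, and amplification is unlikely to make up for two rounds at background recovery. Bead binders could survive throughout, but they would give little specific ELISA signal.

What could pass both the carrier switch and the ELISA? If we use the same crosslinker, both conjugates share the cysteine-linker junction, and antibodies to it would look like peptide binders. To mislead us, they would have to dominate the pool. A few are plausible, but the peptide offers a much larger shared surface with charged and hydrophobic side chains, so a takeover is unlikely. Competition with free peptide will settle that when we pick clones.

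We should therefore expect strong, similar signals on peptide-BSA and peptide-ovalbumin, well above either carrier alone, reflecting mainly peptide recognition. Presentation may cause a modest difference, so we should compare them at phage dilutions below saturation.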